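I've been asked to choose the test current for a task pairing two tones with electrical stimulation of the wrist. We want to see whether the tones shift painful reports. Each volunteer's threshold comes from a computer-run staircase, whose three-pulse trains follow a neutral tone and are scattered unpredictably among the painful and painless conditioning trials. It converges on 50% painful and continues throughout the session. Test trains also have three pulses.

Do I need to go below the estimate? That would matter if volunteers adjusted the current themselves, because a stimulus they control and anticipate can hurt more once it is imposed among painful trials. Here the computer already measures threshold with imposed, unpredictable trains in that very sequence, so nothing about delivery changes at test. Lowering the current would only push responses away from half painful. I'll use the staircase estimate as it stands, keep it identical for both tones, and compare their painful proportions within each person.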